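Unless something stabilises it, a preparation drifts away from its starting state for as long as it stands. My reading offers two examples.

Worm RNA breaks into pieces when the animals are opened by warm digestion, probably because their nucleases stay active meanwhile. The total amount looks normal, so checking concentration gives false comfort.

Metronidazole, a drug monitored in eggs, declines during weeks in the refrigerator. The mechanism is unknown, and freezing afterwards saves only the remainder. What connects the two is that the damage is finished before analysis begins.

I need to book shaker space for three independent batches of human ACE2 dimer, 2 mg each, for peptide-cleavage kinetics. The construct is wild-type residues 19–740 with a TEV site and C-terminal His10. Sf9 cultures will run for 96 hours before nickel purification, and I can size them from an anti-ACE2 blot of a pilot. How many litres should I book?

That blot resembles the RNA concentration reading, since it counts damaged molecules too. The culture is my storage period, and intact tag is what declines. I'd overestimate the recoverable protein and book too little. Inhibitors at harvest would be as belated as freezing old eggs.

ACE2 is a zinc carboxypeptidase and probably strips its own tag during culture. Blocking its pocket with T371W gives about 10 mg/L, but kinetics requires active enzyme. I'll therefore keep wild type, add 1 mM EDTA at infection and accept 1 mg/L or less. That means at least two litres per batch, six overall, and more if a purified pilot falls short. I'll capture on EDTA-resistant nickel resin, dilute out the chelator and assay with 10 µM zinc chloride.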